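A reporter screen in Yersinia bacteria is meant to find compounds that stop protein secretion. The reporter dims through feedback when secretion fails, but probably only after a severe block. A compound that cuts secretion by a third can leave it fully lit.

Growth selection is meant to find transporters that can carry polysaccharide building blocks across a bacterial membrane. Yet variants can survive while making little polymer, then fail when the pathway runs under native control, possibly because the selection set a low bar.

Both tests can give impaired activity the same score as full activity.

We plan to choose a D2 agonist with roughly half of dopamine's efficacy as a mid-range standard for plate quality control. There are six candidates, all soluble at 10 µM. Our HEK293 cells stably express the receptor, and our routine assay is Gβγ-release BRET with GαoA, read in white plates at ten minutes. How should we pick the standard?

Like the reporter and the colony, this sensor may need only a little of the activity that it reports. Receptor activation corresponds to secretion or transport, and a fraction of it can release all the Gβγ that the assay detects. Even very weak agonists, including one reported inactive in cAMP assays, can match dopamine. Expect six full-height curves, which could lead us to reject a suitable candidate. Labs' results are mixed, so confirm this in our cells.

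1. Run dopamine and the weak agonist aripiprazole up to 10 µM, leaving fitted maxima free. If they match, GαoA plateaus cannot choose the standard.
2. Rank the candidates by a less amplified readout, Gαi1 activation or arrestin recruitment, also at ten minutes. Hold GRK2 levels constant.
3. Before calling a candidate biased, fit the operational model, subtract dopamine's log(τ/KA) in each pathway, and test whether the differences disagree significantly.
4. Label the standard as mid-range only for the readout in which it gives an intermediate plateau.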